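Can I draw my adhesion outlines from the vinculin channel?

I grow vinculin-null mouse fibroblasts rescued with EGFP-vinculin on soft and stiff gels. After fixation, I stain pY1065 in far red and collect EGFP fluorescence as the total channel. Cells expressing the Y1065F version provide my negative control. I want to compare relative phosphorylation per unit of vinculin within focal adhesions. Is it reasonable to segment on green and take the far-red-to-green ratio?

Yes, that suits your experiment. Such masks become misleading when the total channel depends on an antibody that overlooks the modified protein. V9131 and V4505 do this with cytoplasmic pY822 in fixed developing mouse heart, possibly because their epitopes become hidden. Your total signal comes directly from EGFP, and the cells contain no untagged vinculin, so that channel needs no accessible epitope. Segment on green, subtract background from both channels, and divide far red by green within each adhesion. Keep acquisition settings constant and compare the relative ratios between gels.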